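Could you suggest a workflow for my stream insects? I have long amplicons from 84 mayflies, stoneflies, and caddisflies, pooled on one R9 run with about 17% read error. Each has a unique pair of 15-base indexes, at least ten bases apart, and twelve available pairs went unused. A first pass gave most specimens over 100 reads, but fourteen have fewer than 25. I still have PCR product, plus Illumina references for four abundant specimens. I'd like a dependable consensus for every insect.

Reads this noisy can match another specimen's indexes when the search is permissive, even with your spacing. Rescuing those fourteen by allowing four edits could therefore mix insects and push final error from around two bases per thousand to twenty.

First, demultiplex everything with both indexes required and two edits allowed, keeping primer tolerance separate. Filter for length and quality, and recount.

Second, try three edits for anything under 30 reads. Whatever remains short should go on another run from your leftover product, with a target of 100 or more.

Third, search each bin against a local reference library before drafting and polishing. Other insects from your pool suggest crossover, though gut contents can also appear and will survive strict matching.

These settings have a slim evidence base, so use your controls. Vary the edit limit and stay below any jump in the share of reads assigned to your twelve unused pairs. Then repeatedly subsample the four referenced specimens to see where added depth stops improving their consensuses.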